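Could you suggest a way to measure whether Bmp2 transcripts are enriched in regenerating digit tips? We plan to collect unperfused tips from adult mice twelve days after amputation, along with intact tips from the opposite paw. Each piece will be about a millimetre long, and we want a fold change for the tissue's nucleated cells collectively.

Those pieces include blood, and a combined signal overstates its supposed source when something else adds to it. That is how histone powder weighed out as the protein H3 can turn out to be mostly its relatives.

In adult newts, red cells expressing BMP2 can accumulate in a regenerate and raise bulk expression, although reports are mixed and newt workers should check. That mechanism depends on nucleated erythrocytes. Mature mouse red cells have no nuclei, so it doesn't apply.

Use ordinary bulk RT-qPCR, with no erythrocyte purification. Snap-freeze the tips, extract and DNase-treat the RNA, and normalise to validated reference genes. Calculate the regenerating-to-intact ratio within each mouse.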